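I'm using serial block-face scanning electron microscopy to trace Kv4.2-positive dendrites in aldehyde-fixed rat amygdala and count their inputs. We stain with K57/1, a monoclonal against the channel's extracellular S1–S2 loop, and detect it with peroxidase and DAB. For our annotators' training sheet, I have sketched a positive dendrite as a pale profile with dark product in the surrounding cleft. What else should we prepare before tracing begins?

In fixed rodent amygdala, K57/1 peroxidase product lies inside dendrites, even though the immunogen is extracellular. Annotators following your sketch would reject the true positives. Diffusion doesn't explain this away, because gold labeling is cytoplasmic too.

1. Redraw the example with product inside the profile, marking the predicted epitope separately.
2. Stain a trial batch after sucrose cryoprotection and freeze-thawing, and inspect both cytoplasm and cleft at crisply cut membranes.
3. Run an antibody to Kv4.2's intracellular C-terminus alongside it, comparing compartment and distribution.
4. Since DAB spreads, confirm with immunogold scored on both sides, or with replicas searched on both faces. Expect the protoplasmic face to be labeled.
5. Treat wild-type and knockout mouse sections identically, ideally with an independent cell marker. Internal product that matches the second antibody and is absent from knockouts should define a positive dendrite.

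Keep these checks, because the reversal rests on limited, qualitative observations and remains unexplained. Don't extend it to other antibodies, live cells or the channel's native topology.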